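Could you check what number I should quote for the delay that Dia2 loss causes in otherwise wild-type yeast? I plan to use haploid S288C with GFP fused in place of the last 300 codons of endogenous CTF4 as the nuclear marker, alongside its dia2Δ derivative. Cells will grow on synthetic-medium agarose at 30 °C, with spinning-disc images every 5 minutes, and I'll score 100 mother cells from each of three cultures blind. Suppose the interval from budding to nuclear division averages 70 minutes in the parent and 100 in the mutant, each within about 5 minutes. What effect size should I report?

You can't get a figure for otherwise wild-type yeast from this comparison. The difference is 30 minutes, or about 43%, but it is the effect of deleting DIA2 in a ctf4 truncation mutant.

An ordinary GFP tag on full-length Ctf4 might be harmless. Yours replaces roughly a third of the protein, including much of the C-terminal region needed for trimerisation and for binding the replicative helicase and DNA polymerase α. Your parent is therefore likely to have defective replication and sister-chromatid cohesion, which can themselves delay nuclear division.

Sharing the allele does not make its effect cancel. Dia2 also acts at the replisome, so the two defects could aggravate each other or overlap, and the delay with intact Ctf4 could be quite different. Blind scoring and replicate cultures cannot correct for that.

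Rebuild the pair with intact CTF4 and a neutral marker, such as NLS-GFP expressed from a separate locus, and quote that difference. If you report the present 30 minutes, state the truncated background explicitly.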